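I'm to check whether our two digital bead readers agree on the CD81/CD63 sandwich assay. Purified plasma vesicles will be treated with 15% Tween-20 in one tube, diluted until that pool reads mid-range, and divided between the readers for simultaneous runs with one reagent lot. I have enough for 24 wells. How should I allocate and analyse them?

The detergent gives me pause, since breaking an object needn't remove the small features by which it's detected. Here Tween-20 can nearly triple the signal, probably by making extra fragments with both markers. That misleads anyone who calls the treated sample a negative, or measures it against untreated calibrators.

I'm doing neither. The pool is divided after treatment, so both readers receive the same material, and any gain cancels in their ratio. The dilution is also set after treatment, so the readings will be in range.

I'll use the ordinary design, mixing well and dispensing alternately to give twelve wells per reader, alongside the usual blanks. Then I'll report the ratio of the blank-corrected means, in average enzymes per bead, with its confidence interval and each reader's coefficient of variation.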